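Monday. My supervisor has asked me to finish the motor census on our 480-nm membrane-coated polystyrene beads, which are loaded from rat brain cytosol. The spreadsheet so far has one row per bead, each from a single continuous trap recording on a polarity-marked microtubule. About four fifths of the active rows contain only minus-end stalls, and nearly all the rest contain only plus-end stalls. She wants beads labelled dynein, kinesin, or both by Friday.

I could just copy the directions into the label column, but what has each row sampled? It covers one small face of a bead, probably held in place by the motors pulling on it. Kinesin on the far side could go unnoticed all through the recording, lipid coat or no lipid coat. So each row is n = 1.

I need fresh beads and several orientations of each. I'll allow about 45 seconds for stalls, pull the bead up clear of the track and glass, and switch off the beam just long enough for it to tumble without my losing it. Then I'll put it back on the same microtubule. Convincing stalls each way earn the label "both".

When can I stop otherwise? With a plus-ward chance near 0.2, I would miss a motor with probability 0.2ⁿ + 0.8ⁿ, so getting under 5% takes fourteen active placements. That assumes alike beads and independent tries. I'll check whether about a third reverse on their first retest, as expected if all carry both. The old rows get labelled by observed direction only.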